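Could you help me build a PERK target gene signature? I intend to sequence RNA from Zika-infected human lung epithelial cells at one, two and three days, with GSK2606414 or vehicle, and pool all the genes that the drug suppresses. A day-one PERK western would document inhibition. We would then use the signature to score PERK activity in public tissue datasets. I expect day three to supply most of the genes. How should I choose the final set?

Decide which days qualify before you choose any genes. In Zika-infected A549 lung cells, GSK2606414 blocks PERK across all three days, but it also partially lowers IRE1α phosphorylation on days two and three. Plan on the same in your cultures. A pooled list risks including IRE1α-responsive genes, and every tissue score would inherit that ambiguity. Your day-one western would give no warning.

1. Pair each RNA well with a protein well. Cover mock and infected cells with DMSO or drug, starting at 1 μM, on each day in three independent repeats. Confirm viability.

2. Collect protein in 4% SDS, 125 mM Tris pH 6.8, containing protease and phosphatase inhibitors.

3. Probe every harvest for PERK, phospho-IRE1α and total IRE1α. Loss of the PERK band shift shows the block.

4. Quantify low exposures. Take phospho-IRE1α over total IRE1α, divide by the same ratio in that day's DMSO mock, and compare infected drug and vehicle samples.

5. Classify each day from those blots. XBP1 splicing in your reads is no substitute, since it declines after day one without drug while IRE1α remains phosphorylated. ATF4 protein likewise becomes undetectable by day two while PERK remains phosphorylated.

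6. Run differential expression separately for each day, and admit genes to the signature only from days with PERK blocked and IRE1α spared.

The blots identify the affected days but cannot tell you which late genes belong to which sensor. I wouldn't count on a lower dose to rescue those days either. Titration has not separated the effects, although that rests on one dose series.

Expect day one alone to qualify. Build the tissue-scoring signature from that comparison, even though it may be shorter, and publish the later lists separately as responses to a treatment that lowers both PERK and IRE1α phosphorylation.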